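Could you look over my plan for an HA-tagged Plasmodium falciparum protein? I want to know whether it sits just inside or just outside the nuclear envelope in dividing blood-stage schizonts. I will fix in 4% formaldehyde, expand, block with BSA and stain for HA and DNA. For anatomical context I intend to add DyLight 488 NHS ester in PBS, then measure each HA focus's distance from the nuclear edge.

The edge you measure comes from the counterstain, whose pattern depends on its diluent. PBS alone emphasizes dense structures, including the centriolar plaque. With BSA present, the dye traces the nuclear, parasite and red cell membranes. Your blocking step will not produce those outlines, so mix the dye at 10 µg/mL in 3% BSA/PBS with your secondaries and DAPI. Incubate for 2.5 hours at room temperature, protected from light. Your fixation and stage suit this recipe, so use it on every gel and measure HA distances from the resulting nuclear rim.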